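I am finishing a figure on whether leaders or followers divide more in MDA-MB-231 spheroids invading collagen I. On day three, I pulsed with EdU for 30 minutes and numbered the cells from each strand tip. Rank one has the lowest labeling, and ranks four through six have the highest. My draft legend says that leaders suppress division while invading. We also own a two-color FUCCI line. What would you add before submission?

Measure G2 and mitosis separately at each rank before keeping that legend. Cells can replicate as followers and move forward in G2, so leaders may divide most despite labeling least. Your FUCCI line could conceal this because S and G2 share a color.

1. Score EdU for S, phospho-histone H3 for M, cytoplasmic cyclin B1 without phospho-histone H3 for G2, and Ki-67 for cycling cells.
2. Plot G2/S and M/Ki-67 beside the raw fractions. Ratios climbing toward rank one suggest drift, even if quiescent leaders flatten the raw curves. The raw M fraction predicts divisions per cell.
3. Run EdU pulses from 15 to 120 minutes with no chase. Drift places newly arrived, EdU-positive G2 cells near the S population and older, negative ones farther forward.
4. Record divisions per cell-hour live, and average signed, tip-relative velocities from about a hundred tracks aligned at division.

This behavior has not appeared consistently across labs, so let your own movies decide what the legend says.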